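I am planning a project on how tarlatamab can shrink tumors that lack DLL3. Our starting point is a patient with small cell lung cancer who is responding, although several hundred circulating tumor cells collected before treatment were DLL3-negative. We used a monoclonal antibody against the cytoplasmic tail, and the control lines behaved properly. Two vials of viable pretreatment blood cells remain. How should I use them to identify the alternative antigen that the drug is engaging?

Most people would begin with expression profiling to shortlist other surface proteins. That could spend both vials on an untested premise, because you have not yet shown that DLL3 was missing. Tarlatamab binds its extracellular domain. A splice change in the tail could abolish your stain while allowing an ordinary DLL3-directed response. Hundreds of cells can share that change, and control lines cannot reveal it.

Use the material in this order.

1. Relabel the baseline result "DLL3 cytoplasmic epitope not detected, with drug binding undetermined."
2. Obtain an extracellular antibody, preferably one matching tarlatamab's site. Validate it on expendable cells frozen and fixed like yours.
3. Enrich the patient's tumor cells by depleting blood cells, and set some aside for RNA.
4. Stain for surface DLL3 before any permeabilization. Include DLL3-positive cells lacking both leukocyte and epithelial markers, since requiring epithelial staining may discard most positives.
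5. Set background with healthy donor blood, and divide DLL3-positive tumor cells by all tumor cells. Do not transfer the provisional 25% cutoff to a new antibody without revalidation.
6. Amplify and sequence the transcript's tail-encoding region alongside a line that stains with your original antibody. Gene-level counts will not distinguish the isoforms.
7. Compare protein and RNA. Surface staining with altered tail splicing supports a false negative and removes your reason to seek another antigen. Negative stains for both domains with little transcript support low expression in these cells. Treat other combinations as unresolved.

Even confirmed low expression would not establish a second antigen, because the drug might act on DLL3 below your detection limit or in lesions the blood did not represent. Evidence for the splicing explanation is thin, and this workup lacks clinical validation, but it directly tests the assumption on which your project depends.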